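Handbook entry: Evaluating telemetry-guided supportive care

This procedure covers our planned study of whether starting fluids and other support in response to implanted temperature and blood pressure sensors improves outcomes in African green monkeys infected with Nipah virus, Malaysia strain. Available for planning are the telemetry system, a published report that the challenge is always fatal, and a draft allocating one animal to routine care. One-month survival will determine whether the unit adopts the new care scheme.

Survival counts arise from animals that care saved and animals that would have lived anyway. In this model, some infected monkeys reach one month untreated, so a few supported survivors beside one dead control cannot show benefit.

1. Count comparable untreated animals, since "always fatal" can rest on one. Only many recent, consistent deaths in our setup justify few controls.
2. Otherwise, size a concurrent routine-care group expecting survivors. This matters most: if half live anyway, useless care appears to save half its recipients.
3. Try six per group as a starting minimum, then adjust by power calculation across plausible baselines, because surviving controls narrow the detectable gap.
4. Match euthanasia criteria and follow-up, so that survival means the same thing in both groups.

Is this sure to work? Concurrent controls can be relied on to measure the relevant baseline. Six is an untested suggestion, and usually misses even complete protection when half the controls live. Enroll the calculated number, and base adoption on the difference between groups.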